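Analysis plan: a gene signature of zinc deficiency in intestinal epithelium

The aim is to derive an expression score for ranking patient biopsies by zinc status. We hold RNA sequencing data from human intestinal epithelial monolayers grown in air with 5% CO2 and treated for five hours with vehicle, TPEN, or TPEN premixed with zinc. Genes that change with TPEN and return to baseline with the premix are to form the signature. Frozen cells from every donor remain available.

The gene filter rests entirely on zinc reversal of TPEN in cultures exposed to air, and that filter will also pass copper-responsive genes. With oxygen present, TPEN extracts tightly buffered Cu(I) by holding it as Cu(II). Premixed zinc occupies the chelator and prevents this along with zinc removal. A score built on the current data could therefore partly rank patients by copper status. The signature will not be fixed until the following work is complete.

**New cultures.** Cells from each donor will receive vehicle, TPEN, PSP-2, or PSP-2 preloaded with equimolar Cu(I) in a single batch. PSP-2 is chosen because it binds Cu(I) selectively and, unlike bathocuproine disulfonate, enters cells. Remaining capacity will go to extra doses and the zinc premix, which controls only for the need for unoccupied chelator.

**Doses.** A viability pilot will cover both chelators and the loaded complex. The PSP-2 range will include 10 µM for five hours, a fibroblast condition that must be checked in epithelium.

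**Metal content.** Parallel wells will be analyzed for zinc, copper, manganese and iron by inductively coupled plasma mass spectrometry. A lack of response to PSP-2 will count as informative only if copper fell.

**Classification.** Each treatment will be compared with vehicle, accounting for donor, and PSP-2 will also be compared directly with its loaded form. TPEN-responsive genes will then be sorted as follows.

1. Genes that move the same way with PSP-2, but not with its copper complex, will be marked as copper-implicated and excluded, even though some may also respond to zinc.
2. Genes that respond to loaded chelators will be excluded as probably unrelated to metal removal.
3. Genes whose PSP-2 response is clearly small, rather than merely nonsignificant, will be kept as zinc candidates.

**Confirmation.** Candidates could still reflect manganese or iron loss. They will enter the biopsy score only after they respond to zinc transporter manipulation, with the change in zinc verified by imaging.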